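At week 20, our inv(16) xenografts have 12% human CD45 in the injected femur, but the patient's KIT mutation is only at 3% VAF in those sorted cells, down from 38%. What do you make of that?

My first suspicion is that much of that graft isn't leukemia. Assuming a heterozygous mutation, you've gone from about 76% KIT-mutant cells to 6%. Inv(16) AML engrafts slowly, and residual normal stem cells can outcompete it, typically giving a graft rich in CD19 B cells. Expanded patient T cells would dilute the mutation too, especially if you didn't deplete CD3. Brief OKT3 pretreatment alone can fail to control them when slow AML goes directly into bone, though this varies between labs, so check for T cells even if you used it.

The other strong possibility is real leukemia from a KIT wild-type clone. KIT mutations are secondary to the fusion and can be lost at relapse, so selection in a mouse is quite plausible.

To separate these, stain for CD33, CD19 and CD3, and run CBFB break-apart FISH on the sorted human cells. FISH gives you the fraction of leukemic cells, whereas a positive fusion RT-PCR could come from a small minority. Mostly fusion-negative cells mean a normal or T cell graft. Mostly fusion-positive cells mean clonal selection, and I'd then sequence for NRAS, KRAS and FLT3. Test mice individually, and confirm the VAF by droplet digital PCR if DNA input was low.

If the graft is mostly normal, deplete CD3 with beads next time (or inject intravenously if you rely on OKT3), inject more cells, and consider NSGS mice or humanized ossicles. You could also let the remaining mice run to 30 weeks or beyond if they stay well, since the leukemia may still emerge. For now, I wouldn't treat these as a KIT-mutant model.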